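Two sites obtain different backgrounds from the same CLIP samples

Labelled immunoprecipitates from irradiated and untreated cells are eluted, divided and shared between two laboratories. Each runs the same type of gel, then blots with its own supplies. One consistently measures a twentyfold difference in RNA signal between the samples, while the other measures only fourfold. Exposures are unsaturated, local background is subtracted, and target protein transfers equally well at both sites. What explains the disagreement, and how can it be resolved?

The likeliest explanation is that the two membranes retain different amounts of free RNA. Immunoprecipitates carry some uncrosslinked RNA, which is labelled along with the rest. Nitrocellulose lets most of it pass through while holding protein-bound RNA, but the amount left behind depends on the supplier and product, and nylon retains far more. Equal protein transfer says nothing about this, and local background subtraction cannot remove signal that lies within the lane.

Only a little retention is needed. If one site measures 100 units with UV and 5 without, an extra 27 units in each lane gives 127 and 32, turning twentyfold into fourfold. A similar excess in both lanes, relative to the crosslinked signal, would therefore support this explanation.

To test it, one laboratory should run duplicate sets of both eluates on a single gel, each with a lane of labelled, fragmented, protein-free RNA. The halves are transferred together, one onto each site's membrane, then developed identically and quantified over the same size range. If the poor ratio and the free RNA signal follow the membrane, both sites should adopt one product, ideally from one lot. Before choosing the one with the cleaner blot, check its input libraries for foreign sequences, because a membrane that retains little sample RNA can still carry contaminating RNA of its own.

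If the membranes behave alike, the next suspect is the transfer, since buffer composition, duration and apparatus can affect RNA retention differently from protein retention. Exchange buffers and match the settings, for example wet transfer with 10% methanol at 30 V overnight in the cold. Where the label is biotin, blocking and streptavidin reagents come next. An unlabelled immunoprecipitate will show whether they are detecting protein rather than RNA. Exchanging raw images is also a cheap check, because the ratio is very sensitive to how the faint control lane is measured.

Until the difference is settled, ratios should be compared only within a site. The fourfold site's libraries may still be sound, since retention on nitrocellulose often has little effect on enrichment over size-matched input, though this is less certain without input normalisation. Before rejecting data, prepare libraries on both membranes and check whether peak enrichments, significant peaks and abundant RNA families agree about as well as between replicates. Keeping frozen aliquots of one reference pair makes it easy to check each new membrane lot.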